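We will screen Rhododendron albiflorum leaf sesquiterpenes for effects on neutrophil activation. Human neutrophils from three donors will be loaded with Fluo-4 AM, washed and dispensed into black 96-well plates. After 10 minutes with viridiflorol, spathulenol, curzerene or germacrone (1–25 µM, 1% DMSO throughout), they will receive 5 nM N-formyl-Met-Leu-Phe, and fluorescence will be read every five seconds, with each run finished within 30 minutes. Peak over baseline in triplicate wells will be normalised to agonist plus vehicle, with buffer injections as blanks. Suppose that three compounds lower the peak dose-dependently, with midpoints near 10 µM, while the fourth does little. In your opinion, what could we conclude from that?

A dead or leaky neutrophil also fails to give a calcium peak, so with lipophilic terpenes it is natural to ask whether the apparent inhibition is really toxicity. For that to explain these curves, about 10 µM compound would have to disable roughly half the cells within the 10 minutes before the agonist arrives. That is too soon for apoptosis to contribute much, so it would take rapid membrane damage.

The dose makes this unlikely. These molecules weigh about 220 daltons, so 10 µM is only about 2 µg/mL, whereas prompt lysis by terpenes of this kind generally takes, as a rough guide, ten or more times that. They lack the detergent structure of saponins and the strongly reactive groups of the more toxic sesquiterpene lactones. Extensive permeabilisation would also tend to show in the traces you are already collecting, as a grossly disturbed baseline when calcium and dye crossed the membrane. The 1% DMSO is shared with the reference wells and cannot produce the dose dependence. Cell killing is therefore an improbable explanation at these doses and times.

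You could conclude that three of the four sesquiterpenes inhibit the calcium response of human neutrophils to N-formyl-Met-Leu-Phe, with moderate potency and half-maximal effects near 10 µM, while the fourth has little activity up to 25 µM. Fit each donor separately and report the spread across the three, treating triplicate wells as technical replicates. Since the top dose is only about 2.5 times the midpoint, the values will be approximate and will not support a fine ranking.

The result leaves open whether the compounds block the receptor, desensitise it or act further along the calcium pathway, as is normal for a first screen. It gives you three reasonable candidates to take into chemotaxis or superoxide assays.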